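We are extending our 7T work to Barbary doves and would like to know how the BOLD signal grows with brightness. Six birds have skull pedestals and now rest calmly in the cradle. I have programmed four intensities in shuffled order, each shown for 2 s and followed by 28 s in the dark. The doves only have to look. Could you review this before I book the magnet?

A visual response reflects the light a bird actually takes in, and calm birds in darkness are liable to nap. Closed lids would distort your brightness curve, and deleting naps could empty your four conditions.

Give the doves a reason to stay awake. Agree on overnight water withdrawal with your veterinarian and ethics committee, with free drinking after scanning. During every stimulus, pump water into a cup at the beak and remove it 1 s later, demanding no response. Keep the volume identical across intensities. Pigeons are offered about 0.2 ml, so start lower for doves.

Lock the pedestal but leave the mandible free, and swallowing should add very little motion. Track it with a piezoelectric jaw sensor, checking for sleep or satiety whenever it stops. Since reward recruits widespread areas, build your curve from the entopallium, a primary visual region, located in a separate run.

This advice comes from practical experience with pigeons, so pilot it while watching the eyes and motion estimates. Every point will include water's contribution. To assess that, add light-only and water-only probes.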